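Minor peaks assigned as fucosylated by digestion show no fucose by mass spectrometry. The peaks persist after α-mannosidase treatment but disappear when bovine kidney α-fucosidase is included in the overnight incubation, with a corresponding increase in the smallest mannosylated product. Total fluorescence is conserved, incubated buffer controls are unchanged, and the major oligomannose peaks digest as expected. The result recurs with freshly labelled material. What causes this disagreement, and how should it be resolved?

The likeliest cause is contaminating β-N-acetylglucosaminidase (hexosaminidase) in the bovine kidney fucosidase. Overnight, even a trace may remove a blocking GlcNAc, allowing mannosidase to finish digesting glycans that never contained fucose.

The measured compositions should identify the activity. More than two HexNAc residues suggests terminal GlcNAc, in which case a separate glucosaminidase digest should shift the peaks about 0.5 GU earlier per GlcNAc. Two HexNAc residues with only hexoses instead suggests glucosylated oligomannose glycans uncapped by α-glucosidase.

Repeat the digest with a recombinant fucosidase active on core fucose, and separately with the bovine enzyme plus the inhibitor deoxyfuconojirimycin, using IgG glycans as a control. Survival in the first and disappearance in the second confirm contamination. Alternatively, check masses after the bovine enzyme alone, where losses of 203 or 162 Da rather than 146 are diagnostic.

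Reassign the peaks from MS and exclude them from fucosylation totals. Quantify them from the undigested profile, since mannosidase can partly digest them. If contamination is confirmed, replace the enzyme and recheck assignments made with that lot.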